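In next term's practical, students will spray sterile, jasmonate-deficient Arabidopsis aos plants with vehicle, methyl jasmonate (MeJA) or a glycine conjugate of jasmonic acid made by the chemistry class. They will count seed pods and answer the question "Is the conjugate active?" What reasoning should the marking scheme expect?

Pods require both an active compound and effective delivery, so their absence cannot by itself prove inactivity. Indeed, homemade sprays of the active hormone, jasmonoyl-isoleucine (JA-Ile), produce essentially none on aos, although the flowers contain it and its metabolites. MeJA's reliable success therefore proves only that the plants are rescuable.

Hence students need JA-Ile as their positive control, matched to the glycine conjugate in route, vehicle, dose and schedule, with volatile MeJA used in another room. For a podless candidate, award the mark for "inconclusive" unless JA-Ile rescues reproducibly.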